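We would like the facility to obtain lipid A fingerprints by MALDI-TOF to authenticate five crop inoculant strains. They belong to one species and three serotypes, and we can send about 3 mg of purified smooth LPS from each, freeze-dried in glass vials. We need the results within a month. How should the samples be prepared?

Thank you for the details. Five different materials must pass through a release step, and any fixed recipe will underrepresent those whose working range lies elsewhere. Protease assays show the pattern: caspase-8 looks feeble against one target in standard buffer, but cuts it better in mild acid, for reasons still unknown.

Here, a strain that resists hydrolysis could give a tidy fingerprint from only part of its lipid A. Some LPS takes about four times the normal acid, SDS and time, probably because of core differences, so please establish conditions strain by strain.

Start small portions in 1% acetic acid and 1% SDS at 100°C for an hour, including a strain known to cleave. Compare treated and untreated material on a silver-stained gel. If the O-antigen ladder lingers, step both reagents up to 2%, then 4%, testing hourly for four hours. Send us material from the mildest successful treatment, with its conditions. For escalated strains, also send an independent preparation hydrolysed in 1 M acetic acid, so that we can check that the spectra agree.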